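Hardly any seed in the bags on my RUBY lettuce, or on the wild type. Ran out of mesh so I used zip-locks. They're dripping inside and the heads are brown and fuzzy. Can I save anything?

Probably, especially if the plants still have buds. The zip-locks trapped moisture, which spoils pollination and encourages grey mould, most likely Botrytis.

1. Take the bags off today, away from other plants. Cut fuzzy heads back to healthy stem, keeping each plant's heads separate.
2. Open those heads and pick out any plump, hard seed. Dry it on paper for about a week, apart from your clean stocks, and discard the debris as transgenic waste.
3. Space the plants out, run a fan and water only at the base. Healthy side shoots often keep flowering, with seed ripening two to three weeks later.
4. Rebag when dry with organza or paper bags, first removing open and spent flowers if purity matters. Lettuce mostly selfs, so separated plants can go unbagged if your containment rules allow.
5. Test 10 to 20 rescued seeds on damp paper at 18 to 20 °C in the light. If they go mouldy, treat the next lot with 1% sodium hypochlorite for five minutes and rinse well. If they stay firm but don't sprout, chill them damp for three days, as fresh seed can be dormant.

If the main stems are soft or no buds remain, resow now. Organza gift bags from a craft shop make a cheap substitute for mesh.

Uniformly deep red RUBY lettuce can self poorly even when dry, possibly through male sterility. If your wild type recovers but the reddest plants stay empty, wipe wild-type pollen onto their fresh stigmas and tag those heads. Red offspring will be hemizygous.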